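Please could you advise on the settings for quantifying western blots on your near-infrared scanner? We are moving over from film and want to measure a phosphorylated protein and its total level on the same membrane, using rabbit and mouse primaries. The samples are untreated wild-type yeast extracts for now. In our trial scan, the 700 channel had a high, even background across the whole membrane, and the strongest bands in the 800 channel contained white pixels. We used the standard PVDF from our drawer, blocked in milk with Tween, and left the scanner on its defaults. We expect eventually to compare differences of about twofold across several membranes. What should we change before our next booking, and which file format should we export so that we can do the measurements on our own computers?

Please switch to low-fluorescence PVDF or nitrocellulose, as standard PVDF is the likeliest source of your 700 background. The white pixels almost certainly indicate saturation, so those bands cannot be quantified.

1. Scan a wet, unused piece of your old membrane beside the new one to confirm the cause.
2. Block without Tween, which can add background, in a TBS-based blocker or 3 to 5% BSA. Milk can interfere with phosphoantibodies. Add 0.1% Tween for antibodies and washes.
3. Use cross-adsorbed secondaries at about 1:15,000, with the phosphoprotein in the cleaner 800 channel. Check each primary alone once for cross-reaction or competition.
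4. Start at 169 µm resolution and medium quality. Lower the 800 intensity until nothing saturates, or load less. Changing display brightness won't help.
5. Run a twofold dilution series, roughly 2.5 to 40 µg, and work where both signals are linear.

For comparisons across membranes, keep the settings fixed and run aliquots of one reference extract on every gel. Subtract local background, divide phospho by total, and normalize to that reference. If basal phosphorylation is weak, include a stimulated sample.

Export each channel as a full-resolution, unadjusted grayscale TIFF at native bit depth (at least 16-bit), which Fiji can measure. Keep the original scan files too, and avoid JPEG or color figure exports. Label membranes in pencil, since many inks fluoresce.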